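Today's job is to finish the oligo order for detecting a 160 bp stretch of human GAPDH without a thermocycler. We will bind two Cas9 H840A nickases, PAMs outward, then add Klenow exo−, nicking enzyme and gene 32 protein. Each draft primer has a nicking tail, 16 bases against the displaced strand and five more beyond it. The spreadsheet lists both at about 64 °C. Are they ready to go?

Approving these on 64 °C would overrate the crucial pairing by tens of degrees. Cas9 seems to stay put, so a strand started at one site ends at the other's border. What can the return primer grip there? Only its last five bases find partners, and gene 32 protein weakens even those. I need to score the bases beyond the protospacer separately and keep adding target-complementary ones until their nearest-neighbor Tm clears the empirical 50 °C mark. I expect around 20 on each primer. The flap portions can stay as drafted.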